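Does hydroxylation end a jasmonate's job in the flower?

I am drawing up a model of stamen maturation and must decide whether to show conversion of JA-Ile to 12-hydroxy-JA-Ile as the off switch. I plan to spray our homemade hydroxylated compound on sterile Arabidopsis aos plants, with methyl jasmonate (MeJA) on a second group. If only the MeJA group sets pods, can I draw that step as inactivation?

Comparing against MeJA is customary, but it would make JA-Ile itself look switched off. MeJA sprays reliably rescue aos, whereas sprays of homemade JA-Ile, the active hormone, leave it essentially sterile, even with the compound and its metabolites present in whole flowers. You need to see activity before you can show its loss.

Add a JA-Ile group with the same route, vehicle, dose and schedule as your hydroxylated compound. Unless that group reproducibly sets pods, call your negative inconclusive and leave the step unassigned in your model.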